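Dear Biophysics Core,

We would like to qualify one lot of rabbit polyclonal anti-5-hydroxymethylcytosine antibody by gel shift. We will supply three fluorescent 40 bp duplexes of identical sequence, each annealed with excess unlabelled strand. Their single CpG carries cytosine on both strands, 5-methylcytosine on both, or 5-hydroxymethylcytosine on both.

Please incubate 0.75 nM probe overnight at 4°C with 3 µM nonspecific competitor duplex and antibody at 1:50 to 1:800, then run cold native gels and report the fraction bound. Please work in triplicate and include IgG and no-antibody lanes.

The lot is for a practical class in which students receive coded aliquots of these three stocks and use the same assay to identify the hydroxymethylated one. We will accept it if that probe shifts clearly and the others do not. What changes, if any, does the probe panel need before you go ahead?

The three duplexes share their sequence and length, so a preference for one cannot come from a different flanking motif. The cytosine and methylcytosine probes cover the two alternatives the students will face. General DNA binding should be suppressed by the 4,000-fold excess of competitor, while the IgG and no-antibody lanes will reveal nonspecific shifts or odd bands in any stock.

The excess unlabelled strand gives me more to think about. Antibodies against modified bases often bind them more readily in single-stranded DNA, so uneven annealing could mislead if it left fluorescent single strands in one tube. Here the excess drives the labelled strand into duplex, and the leftovers are invisible. In the hydroxymethylated stock, however, those leftovers carry the target base and could compete for antibody. With probe at 0.75 nM and an ordinary annealing excess, I expect little effect at the concentrated end of the titration. Any competition would also weaken the shift, so it would not make a poor lot pass, and the students' aliquots will contain the same excess.

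I could imagine adding probes modified on only one strand, other sequence contexts, or formylcytosine and carboxylcytosine. Those would matter if you wanted to interpret binding to genomic DNA, where a symmetrically hydroxymethylated CpG is only one of many possible targets. Your students will meet none of them. They will use these very stocks in this very assay, so the qualification directly rehearses the exercise.

It remains possible that a single CpG in a duplex binds too weakly to survive electrophoresis, or that the polyclonal antibody also recognizes methylcytosine at 1:50. Overnight binding and cold gels give a weak complex a fair chance, and the dilution series in triplicate will show whether there is a reproducible range in which only the correct probe shifts. If there is none, rejecting the lot would be the right result for your class.

I cannot predict whether this lot will pass, but I am confident that your test will tell you whether it is suitable. The panel needs no changes, and we can go ahead as written.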